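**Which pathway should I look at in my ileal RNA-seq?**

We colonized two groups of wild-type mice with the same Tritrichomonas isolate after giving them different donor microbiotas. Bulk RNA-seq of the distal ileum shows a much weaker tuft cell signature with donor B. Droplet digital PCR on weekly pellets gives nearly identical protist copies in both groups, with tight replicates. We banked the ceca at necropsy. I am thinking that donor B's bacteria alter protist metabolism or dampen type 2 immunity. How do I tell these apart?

**Accepted answer**

First find out whether donor B mice simply carry fewer protists. Digital PCR counts what is in the pellet very precisely, but fecal Tritrichomonas can stay flat while cecal numbers drop. The cecal load is the one that tracks tuft transcripts in the ileum, and a better instrument cannot make up for the choice of sample.

Take roughly 150 mg of contents from each banked cecum and extract it with bead-beating on either side of a five-minute step at 95°C. Run your ribosomal DNA assay, diluting enough to avoid saturating the droplets, and express the result as copies per gram.

Next, plot normalized Pou2f3 and Sucnr1 against cecal copies and against final pellet copies. Fit `expression ~ cecal burden + donor + sex`. If donor B mice just occupy the low end of a common line, burden is a plausible explanation. An offset where burdens overlap would justify pathway work.

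Avoid shortcuts through ileal contents, which amplify unreliably, or cecal succinate, which can stay high despite a weak response. This advice rests on limited, correlational co-infection evidence, so let your two plots show whether it carries over.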